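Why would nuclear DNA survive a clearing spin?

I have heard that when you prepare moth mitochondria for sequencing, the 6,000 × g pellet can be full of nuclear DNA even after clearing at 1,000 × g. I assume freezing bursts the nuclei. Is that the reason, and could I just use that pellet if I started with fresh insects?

The effect is known in adult Ostrinia nubilalis thoraces, but its cause isn't settled. The material could be chromatin freed by freezing or grinding, or it could be intact nuclei, so don't count on fresh insects to rescue that pellet. The fix works in that moth even from frozen tissue: the supernatant, spun harder, gives a pellet with hundreds of times more mitochondrial DNA relative to nuclear DNA. Keep your 6,000 × g supernatant, give it 10 minutes at 13,000 × g and 4 °C, and extract what comes down.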